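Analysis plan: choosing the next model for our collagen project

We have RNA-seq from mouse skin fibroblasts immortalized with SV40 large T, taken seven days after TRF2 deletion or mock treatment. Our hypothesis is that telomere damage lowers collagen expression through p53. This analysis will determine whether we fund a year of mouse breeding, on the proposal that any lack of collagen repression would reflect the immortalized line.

Before interpreting collagen, we will test ranked genes for Hallmark p53 enrichment and check Cdkn1a, Mdm2 and Gdf15 for agreement. We predict induction, because large T leaves p53 present and prolonged uncapping can probably overcome its inhibition.

If targets rise while collagen holds steady, we will not blame inactive p53. That outcome weakens our hypothesis, and breeding will await a small primary fibroblast experiment, since partial dampening has not been excluded. If targets stay flat, we will check deletion efficiency, escaping cells and Trp53 status before holding large T responsible.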